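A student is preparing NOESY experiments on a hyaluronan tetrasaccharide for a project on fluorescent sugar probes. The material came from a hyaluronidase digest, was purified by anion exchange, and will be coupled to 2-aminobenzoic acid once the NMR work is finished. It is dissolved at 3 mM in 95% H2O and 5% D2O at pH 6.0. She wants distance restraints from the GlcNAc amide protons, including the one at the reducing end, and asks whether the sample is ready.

An NH cross peak arises only if the proton stays attached long enough to transfer magnetization. It exchanges at roughly k = kA[H+] + kB[OH−], which adds k/π hertz to its linewidth. Reductive amination with 2-aminobenzoic acid introduces an aniline NH whose acid term apparently remains large in mild alkali, justifying a screen up to pH 10. This sugar has not been coupled yet, so only amides contribute, and both their terms are small at pH 6. Alkali would accelerate their exchange and could epimerize or degrade the reducing end. She should record the NOESY as prepared.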